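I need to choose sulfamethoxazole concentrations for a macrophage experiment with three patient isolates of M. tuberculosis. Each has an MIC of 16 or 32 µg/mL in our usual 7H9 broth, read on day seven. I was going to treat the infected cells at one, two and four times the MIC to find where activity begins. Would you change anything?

Remeasure the MICs in unsupplemented broth, broth with 1 µM vitamin B12, and broth with B12 plus 1 mM L-methionine, including a MetH-intact reference. Host cells appear to provide B12, which shuts down the methionine synthase MetE. Isolates whose other synthase, MetH, is faulty, like CDC1551, then cannot recycle methylfolate and may respond far below your lowest dose.

Check each isolate's metH, titrate B12 until MICs level off, and disregard conditions where drug-free controls fail. A shift that remains with methionine argues against mere starvation. Extend your macrophage doses to bracket both the supplemented and unsupplemented MICs.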